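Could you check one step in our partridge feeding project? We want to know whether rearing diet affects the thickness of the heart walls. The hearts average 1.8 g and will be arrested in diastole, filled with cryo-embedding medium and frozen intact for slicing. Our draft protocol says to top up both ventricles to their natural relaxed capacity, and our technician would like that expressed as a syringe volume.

Plan on about 0.16 mL per ventricle, roughly a third of the relaxed capacity. Calculate each heart's stroke volume as 0.175 × M^1.05 mL from its mass M in grams, inject half, and remove any surplus.

Even a whole stroke volume can burst the right wall as it freezes, most likely because expanding medium presses against rigid tissue. You need only enough to keep the chambers defined.

This amount is provisional for partridges, so section a few frozen spares, go lower if they tear, and apply one fraction to every diet group.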